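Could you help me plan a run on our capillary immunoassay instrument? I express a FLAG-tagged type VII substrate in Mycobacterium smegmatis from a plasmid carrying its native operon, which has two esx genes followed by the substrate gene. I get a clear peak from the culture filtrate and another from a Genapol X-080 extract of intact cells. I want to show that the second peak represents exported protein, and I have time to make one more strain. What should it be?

Your filtrate peak comes from protein released into the medium, and your extract peak comes from protein that detergent can remove from cells. These can have different requirements. A secretion motif mutation may erase the first peak and spare the second, so using it as a blank could cancel your whole signal.

Make your extra strain by deleting both esx genes from the plasmid, which can remove both peaks. Keep the promoter and the substrate's ribosome-binding site, coding region, motif and tag.

Run whole cells, filtrate, extract and extracted pellet from both strains. Include a cytosolic lysis marker, plus a native surface protein to show that extraction and general export still work. Accept the control if the substrate is readily detected in cells but missing from filtrate and extract. It need not accumulate.

This choice rests on blots of one substrate, so those checks matter. If the extract peak remains, consider chromosomal esx copies, pair-independent export or nonspecific extraction, and test a mutant of the responsible secretion system. Confirm exposure by immunostaining intact cells.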